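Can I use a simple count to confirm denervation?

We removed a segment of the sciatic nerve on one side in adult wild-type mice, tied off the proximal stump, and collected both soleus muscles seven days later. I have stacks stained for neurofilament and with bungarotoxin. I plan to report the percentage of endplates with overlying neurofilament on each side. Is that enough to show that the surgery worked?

Yes, that count suits your experiment. It becomes misleading when damaged neurofilament is still lying over the endplate, as can happen a few hours after anti-GM1 antibody and complement injury. The pieces still stain, so injured terminals are called positive, and you have to score continuous branching to tell them apart.

Your muscles were collected seven days after the nerve was cut. In wild-type mice, the disconnected terminals degenerate and are cleared from the endplates within the first few days. Removing a segment and tying the stump also keeps axons from returning within the week. Presence of neurofilament should therefore distinguish innervated from denervated endplates well.

Pick around 100 endplates per muscle in the bungarotoxin channel, with the files coded. Apply one background rule throughout and calculate 100 × positive endplates / all endplates examined. Compare the operated and unoperated sides as paired values for each mouse. The unoperated side should be almost fully occupied, which also confirms that your stain worked.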